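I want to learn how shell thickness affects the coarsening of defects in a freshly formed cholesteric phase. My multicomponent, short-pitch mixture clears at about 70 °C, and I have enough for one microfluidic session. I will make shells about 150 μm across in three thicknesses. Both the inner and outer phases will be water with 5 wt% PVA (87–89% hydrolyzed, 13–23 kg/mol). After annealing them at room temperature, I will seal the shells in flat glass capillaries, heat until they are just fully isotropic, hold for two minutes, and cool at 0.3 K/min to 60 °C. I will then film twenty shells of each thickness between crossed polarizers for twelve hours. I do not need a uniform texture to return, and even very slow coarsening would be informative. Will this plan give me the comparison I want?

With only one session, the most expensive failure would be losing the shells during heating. Losing them on the way back down would cost just as much, and for short-pitch shells that has been found experimentally to be the greater danger. In 5 wt% PVA that is only 87–89% hydrolyzed, they are liable to rupture within seconds of turning cholesteric again. Nothing in your numbers would predict this, and the mechanism has not been established. What helps is hydrolysis of 98% or more, while longer chains alone do not. Since your measurement starts after that very transition, the present plan will probably not give you the comparison.

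I would make both aqueous phases with 5 wt% of 99+% hydrolyzed PVA, 85–124 kg/mol, heated to 90–95 °C to dissolve it. The behavior is known for only a narrow range of mixtures, so begin the session by taking a few shells through your full thermal cycle, with the camera running before cooling starts, and check that they remain intact before making the rest.

The new grade will not restore a uniform texture. You should instead get irregular fans that rearrange very slowly, and you can follow that rearrangement across your three thicknesses.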